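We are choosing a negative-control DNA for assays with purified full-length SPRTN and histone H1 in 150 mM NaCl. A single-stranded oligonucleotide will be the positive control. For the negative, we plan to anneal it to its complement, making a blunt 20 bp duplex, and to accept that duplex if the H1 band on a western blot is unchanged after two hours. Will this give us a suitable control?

**What stands out about this candidate?**
It is a short blunt duplex. Under these conditions, such DNA activates SPRTN to clip about 2 kDa from H1's dye-labelled C-terminus. Even that small cut disqualifies it as a negative control.

**Why is an unchanged blot not enough?**
The large remainder might run with intact H1 and hide the cut, although nobody has demonstrated this. A dye at the C-terminal tip leaves with the peptide, so you can look for the product directly.

**How should the control be chosen?**
Put Cy5 on a cysteine introduced at H1's C-terminus and remove free dye. Incubate 1 µM of this H1 with 2 µM SPRTN and 2.7 µM DNA at 30°C, sampling over two hours beside no-DNA and inactive-enzyme reactions. Use an SDS gel that retains 2 kDa peptides, trying Tris-Tricine first. Keep the front on the gel and scan whole lanes before staining. Choose circular duplex DNA as your candidate, since it does not activate H1 cleavage at this salt concentration, and accept it when no product accumulates above the controls.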